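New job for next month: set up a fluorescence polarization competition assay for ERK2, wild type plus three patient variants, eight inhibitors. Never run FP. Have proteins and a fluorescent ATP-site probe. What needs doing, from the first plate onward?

Start with probe alone, at 0.1 to 100 nM, and choose the lowest concentration giving stable polarization and about ten times background intensity, usually 1 to 5 nM. Use 20 µL in black nonbinding 384-well plates, with 50 mM HEPES pH 7.5, 150 mM NaCl, 10 mM MgCl2, 1 mM DTT and 0.01% Tween-20. Set the reader's G factor with free dye.

Next, titrate each protein twofold down from about 5 µM against fixed probe. Each variant needs its own probe Kd, fitted from anisotropy. Read at 30, 60 and 120 minutes to establish equilibrium, and confirm that excess unlabeled inhibitor displaces the probe.

For competition, use each protein at one to two times its Kd. First run 16 wells each of bound and free probe, aiming for a window near 100 mP and Z′ above 0.5. Then run 12-point, threefold inhibitor dilutions from 10 µM in duplicate at 1% DMSO. That is one plate per protein, including controls, repeated on three days.

Convert IC50 to Ki with an FP-specific or exact competition model, since raw IC50s aren't comparable across variants. Very tight inhibitors will hit the assay's floor and are better ranked by SPR, which also suits variants that bind the probe poorly.

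Spin plates before reading, check total intensity for compound interference, and make sure all four proteins share the same phosphorylation state.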